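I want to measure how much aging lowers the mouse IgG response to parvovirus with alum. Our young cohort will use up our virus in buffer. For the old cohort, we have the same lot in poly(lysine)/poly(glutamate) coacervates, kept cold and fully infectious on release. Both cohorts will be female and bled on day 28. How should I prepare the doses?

Decay in storage is the obvious concern, but cold stock with full infectivity gives you little reason to suspect it. The difficulty is that only one group would receive a storage additive. Anything that travels with a reagent can change its action, and that change gets credited to whatever distinguishes the groups.

Here the old mice alone would get polypeptides, which may hide epitopes or compete for alum. You would probably exaggerate the effect of age, or find one where none exists.

Expect virus recovered from these coacervates to raise less IgG with alum than free virus does, however infectious it is. The cause is unproven, but regard the carryover as a hindrance rather than an adjuvant. There is no established correction factor, so give both ages the same preparation, preferably by obtaining more free virus. Failing that, split each stock evenly between young and old mice, match antigen and alum doses, and compare ages within each stock.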